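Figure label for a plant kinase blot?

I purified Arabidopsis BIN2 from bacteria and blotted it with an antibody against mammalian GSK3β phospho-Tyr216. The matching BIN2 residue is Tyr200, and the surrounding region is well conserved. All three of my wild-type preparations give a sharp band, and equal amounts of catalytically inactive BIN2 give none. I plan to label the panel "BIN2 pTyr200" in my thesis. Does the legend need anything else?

Change the label to the antibody's name for now. Inactivating BIN2 removes autophosphorylation throughout the protein, so you would get those lanes whichever phosphotyrosine the antibody bound. Further preparations would only repeat the ambiguity. Conservation suggests that it can bind Tyr200, but says little about what else it binds.

The deciding sample is BIN2-Y200F. Express it under the same conditions as your existing pair, and blot all three for the GSK3β epitope, general phosphotyrosine and total BIN2. Compare phospho-signal per unit of BIN2, taking the inactive lane as background.

A surviving Y200F band means the antibody is not specific for that position. A lost band supports your label only if Y200F still phosphorylates itself elsewhere. Watch this closely, because activation-loop substitutions can cripple a kinase. If both phospho-antibodies go blank, use tandem mass spectrometry on wild type to locate the phosphate.

Your present legend can read: "Wild-type but not inactive BIN2 was detected at equal loading, indicating tyrosine autophosphorylation. The blot does not identify the residue." Cite any published mapping in a separate sentence.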